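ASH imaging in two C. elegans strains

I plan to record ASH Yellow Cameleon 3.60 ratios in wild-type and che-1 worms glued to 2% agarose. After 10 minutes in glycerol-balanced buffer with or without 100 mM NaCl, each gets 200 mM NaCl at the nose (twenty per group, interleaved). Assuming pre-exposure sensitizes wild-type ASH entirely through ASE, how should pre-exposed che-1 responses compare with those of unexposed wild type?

The prediction starts from what che-1 removes. This transcription factor specifies ASE identity, so mutants lack functional ASE salt sensing while retaining ASH and its own sensory machinery. If sensitization runs entirely through ASE, pre-exposure should leave mutant ASH in approximately its naive state. However, the proposed comparison changes both genotype and salt history, so other differences need weighing.

One concern is that glued, pre-exposed mutants might have generally unresponsive ASH neurons, mimicking a failure to sensitize. Gluing and imaging are shared by the interleaved groups, che-1 is not needed for ASH function, and ten minutes in 100 mM NaCl is mild. Silencing confined to this group is therefore unlikely. Because naive responses to 200 mM may be weak, a strong final stimulus such as 1 M glycerol would usefully confirm that quiet cells can respond.

The salt history also differs. If delivered directly from the pre-exposure buffer, the stimulus is a rise of 100 mM rather than 200 mM, and any direct adaptation would not cancel against unexposed animals. Glycerol balancing does match the starting osmolarity, however, and ASH is mainly a detector of high, aversive concentrations. A strong naive response would have to be present and substantially suppressed to change the picture, whereas 200 mM lies near the lower end of its salt range. Any reduction should be modest. The unexposed che-1 group will reveal such a shift, as well as any baseline strain difference.

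Pre-exposed che-1 worms should therefore respond about like unexposed wild type, with small or infrequent rises in the YFP/CFP ratio, and clearly less than pre-exposed wild type. Unexposed che-1 should look similar, so the signature of ASE dependence is an increase with pre-exposure in wild type that is absent in the mutant.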